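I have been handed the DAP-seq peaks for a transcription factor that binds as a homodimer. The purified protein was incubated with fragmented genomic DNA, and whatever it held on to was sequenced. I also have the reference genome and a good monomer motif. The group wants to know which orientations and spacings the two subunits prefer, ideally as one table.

My first thought is to count consensus pairs by orientation and gap, against a background preserving monomer abundance. That works for separated halves. But at gaps of about 0–1 bp, one subunit may prefer entirely different bases, so I could miss even the commonest dimeric site. Allowing one mismatch is unlikely to rescue it. Empty tight or overlapping cells must therefore read "unresolved."

To resolve them, I need matrices spanning the whole site, with neither half forced to resemble the monomer. I'll request high-throughput SELEX with full-length protein and long random inserts, then build matrices from enriched seeds and their single-mismatch neighbors. My few thousand peaks would undersample such long motifs.

I'll scan at p = 0.00001 and divide hits in peaks by hits in shuffled peaks. If a half looks unfamiliar, I'll change its informative bases in the matrix and rescan. Matches should fall sharply; otherwise the normal half may explain the enrichment. A gel shift against a single-site probe will check dimer binding. If the learned halves match the monomer, my original counts should suffice.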